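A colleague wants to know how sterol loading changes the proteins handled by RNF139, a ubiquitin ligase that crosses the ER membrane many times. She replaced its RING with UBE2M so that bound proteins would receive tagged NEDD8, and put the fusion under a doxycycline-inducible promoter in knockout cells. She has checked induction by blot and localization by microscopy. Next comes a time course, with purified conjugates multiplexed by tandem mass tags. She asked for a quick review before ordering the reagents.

The time course should wait, because neither check shows that the fusion transfers NEDD8. A ligase that keeps its membrane region can be expressed yet label almost nothing, and multiplexing would then mostly quantify background.

Make two more RING-free fusions. One should carry the smallest cytosolic segment that might bind substrates or their ubiquitin chains, and the other should extend it through any neighboring binding region. Losing the anchor does not disqualify them, since a soluble fragment can label a membrane-anchored protein.

Express all three separately with tagged NEDD8 in the knockout, using unfused RNF139 as the baseline. Blot for expression and total conjugates, then test modification of an established substrate. Make inducible lines only from constructs that pass both activity tests, preferably two, and confirm eventual hits with the intact ligase.

Support for short fragments is qualitative and comes from one ligase, AMFR. They may also miss recognition inside the bilayer, which matters for a sterol-responsive protein. Her present fusion therefore belongs in the pilot, where measured transfer will decide its future.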